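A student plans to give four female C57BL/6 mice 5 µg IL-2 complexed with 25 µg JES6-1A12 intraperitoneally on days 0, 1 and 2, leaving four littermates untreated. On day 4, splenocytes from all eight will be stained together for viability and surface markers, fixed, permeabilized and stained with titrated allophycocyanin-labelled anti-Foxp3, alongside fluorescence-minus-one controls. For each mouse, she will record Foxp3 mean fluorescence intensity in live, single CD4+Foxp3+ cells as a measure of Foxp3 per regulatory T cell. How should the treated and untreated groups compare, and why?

I'll start with what the detector sees, which is the total allophycocyanin bound in each gated cell. With titrated antibody and samples stained together, that should track Foxp3 protein per cell. Having more regulatory T cells would not itself raise the mean. JES6-1A12 prolongs the life of IL-2 and directs it towards cells rich in CD25, where STAT5 signalling increases Foxp3 transcription. Three generous doses should leave that effect evident two days after the last injection.

What would I see if IL-2 drove division without specifically inducing Foxp3? The treated cells would include more blasts, which might stain more brightly just because they are bigger. Their extra autofluorescence should be tiny in the far-red channel compared with a good Foxp3 stain, and the fluorescence-minus-one controls will show it. Extra protein in larger cells could contribute more, perhaps a few tens of percent as a rough estimate for a mixture of resting and cycling cells. But that would still be real Foxp3 per cell, which is what she is measuring. Size would only undermine a claim about concentration, and I would expect direct STAT5 signalling to leave a difference even between cells of similar forward scatter.

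Could anything hide the rise? An influx of conventional cells with newly acquired, dim Foxp3 could lower the mean, but they would have to make up a large share of the gate. Mouse conventional T cells do not readily express Foxp3 on activation alone, and these complexes mainly expand existing regulatory cells, so I think that is unlikely.

I therefore expect the treated mice to have clearly higher Foxp3 mean fluorescence intensity, roughly one and a half to two times the untreated value, alongside a higher regulatory T cell frequency. The main reason is that sustained IL-2 signalling through CD25 and STAT5 raises Foxp3 expression in each cell.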